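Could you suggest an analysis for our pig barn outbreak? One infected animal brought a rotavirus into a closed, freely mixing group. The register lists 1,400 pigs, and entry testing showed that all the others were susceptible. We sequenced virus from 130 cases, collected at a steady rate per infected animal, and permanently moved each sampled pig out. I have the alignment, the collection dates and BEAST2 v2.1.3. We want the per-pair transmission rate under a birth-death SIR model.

Go ahead with BEAST2, fixing the population size from your register.

Trouble can arise when population size N and transmission rate β must both be inferred from sequences. Early growth depends on βN, so the two trade off. With default priors, this version can put N about fivefold too high and β about tenfold too low, while estimating removal and sampling well. That situation calls for a cross-check by approximate Bayesian computation with a tree-shape kernel, which tends to do better on N and β but worse on the other rates.

You have counted your population, so N cannot drift upward in exchange for a lower β. The ordinary workflow is appropriate:

1. Load the alignment and assign collection dates, using one time unit throughout.
2. Check that root-to-tip divergence increases with date, then choose substitution and clock models.
3. Select the birth-death SIR tree prior. Fix the initial susceptible count at 1,399, which excludes the first case.
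4. Choose priors for the remaining parameters that reflect plausible infectious periods and your sampling effort.
5. Run at least two independent chains, discard burn-in, and confirm that they agree and have effective sample sizes above about 200.
6. For each posterior draw, calculate β = R₀δ/1,399. Here R₀ is the basic reproduction number, and δ is the total rate of becoming noninfectious, including through sampling.
7. Report the median and 95% credible interval. State that you assumed homogeneous mixing, constant sampling, no transmission after sampling, and branching times that match transmission times.

Evidence on the bias is limited, reports from different labs are mixed, and its direction is unexplained. You can check your own setup by simulating a few barn-sized outbreaks with known β, generating alignments, and confirming that the same fixed-N analysis recovers it.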